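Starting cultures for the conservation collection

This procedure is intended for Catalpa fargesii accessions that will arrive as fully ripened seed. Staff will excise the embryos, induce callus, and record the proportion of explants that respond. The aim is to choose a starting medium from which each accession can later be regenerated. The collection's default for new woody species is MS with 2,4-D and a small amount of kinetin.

These embryos are mature. In one family of the related C. bungei, mature embryos give only brown, dying callus on 2,4-D with little cytokinin, so the default needs checking.

1. Also plate on MS with 0.2 mg/L naphthaleneacetic acid and 1.0, 1.5 or 2.0 mg/L benzyladenine. The higher two give green callus from about half of C. bungei explants.
2. Prefer light, since greening normally needs it.
3. Count colors separately, because totals include dying tissue.
4. Try green callus on DKW medium, then MS, the sequence that works in C. bungei. Keep the recipe that leads to embryos.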